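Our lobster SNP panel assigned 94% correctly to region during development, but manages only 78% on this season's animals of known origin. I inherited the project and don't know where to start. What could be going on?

My best bet is that 94% was optimistic because the same lobsters were used to choose and test the markers. Check these in order:

1. Rerun the development analysis from the full SNP set, selecting markers within each cross-validation fold. If accuracy falls to about 78%, you need more markers or broader regions.

2. Look for genotyping changes by comparing call rates and allele coding, then rerunning about 20 original DNAs. Recode or drop discordant SNPs.

3. Tabulate errors by site, sex and size. Clusters suggest unsampled sites, movement or cohort differences, so update the baseline.

Meanwhile, quote 78% as your working accuracy. Assigning only animals with probabilities above 0.9 should improve reliability, at the cost of leaving some unassigned.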